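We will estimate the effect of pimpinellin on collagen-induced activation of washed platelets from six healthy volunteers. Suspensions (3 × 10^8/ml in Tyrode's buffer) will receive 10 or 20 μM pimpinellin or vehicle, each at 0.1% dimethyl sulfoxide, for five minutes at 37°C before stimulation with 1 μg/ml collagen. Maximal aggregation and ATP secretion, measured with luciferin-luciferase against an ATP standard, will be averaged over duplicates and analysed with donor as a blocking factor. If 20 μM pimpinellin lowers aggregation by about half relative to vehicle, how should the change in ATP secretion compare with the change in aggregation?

At 1 μg/ml, collagen is a fairly mild stimulus for washed platelets. Signalling through glycoprotein VI starts thromboxane A2 production and dense granule release, and the thromboxane and released ADP then drive much of the aggregation. ATP leaves the same granules as ADP, so it reports on this amplification loop. Aggregation in turn reinforces secretion through integrin signalling and close contact between platelets. A compound that halves aggregation under these conditions should therefore reduce secretion as well, whether it acts early in the pathway or on the feedback.

The two percentages need not match exactly. Light transmission approaches a ceiling before the granules are exhausted, so secretion can fall appreciably before much aggregation is lost. This tends to make ATP release the more sensitive measure.

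Membrane damage could in principle lower both responses, but it would have to disable a large share of the platelets within five minutes. That is unlikely for a small, neutral coumarin without a detergent-like structure at 20 μM, and the 0.1% solvent is well tolerated and present in the controls. Lysis on that scale would also spill ATP and clear the suspension before collagen was added, which would be conspicuous in the baseline readings. We will therefore read a fall in both responses as inhibition of activation.

Each measure will be expressed relative to the same donor's vehicle value, with confidence intervals from the blocked analysis. We expect a smaller effect on both at 10 μM, and with six donors we will not attach meaning to a modest gap between the two percentage reductions.

If 20 μM pimpinellin halves aggregation, ATP secretion should fall with it by a similar or somewhat greater proportion, to roughly half of the vehicle value or less.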